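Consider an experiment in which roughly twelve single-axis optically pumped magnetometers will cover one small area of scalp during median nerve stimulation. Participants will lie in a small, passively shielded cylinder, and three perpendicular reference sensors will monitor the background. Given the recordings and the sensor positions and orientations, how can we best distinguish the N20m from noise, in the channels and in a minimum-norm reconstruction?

Each reading arises as the projection of the local magnetic field onto one sensor's axis. That field combines brain activity with interference, and interference from distant sources is nearly uniform over a small array. Reference regression removes only the part that the references predict.

A remaining uniform field u contributes aᵢ·u to sensor i, whose unit axis is aᵢ. Stack these axes as the rows of A. For the vector of readings y, minimising |y − Au|² gives u = A⁺y, with A⁺ the pseudoinverse. The cleaned readings are thus y − AA⁺y. This operation, first-order homogeneous field correction, removes three spatial dimensions.

Nothing in the fit distinguishes brain from background. Suppose a fraction p of the response survives, along with a fraction q of the noise standard deviation. Signal-to-noise ratio (SNR) is then multiplied by p/q. For this experiment, p is about one-half at the sensors, but q is generally smaller still. Judging by amplitude fails because it considers p alone.

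Minimum-norm amplitudes decrease only slightly, and the best source SNR is roughly three times what it would be without correction. The sensor gain need not be as large.

Since the algebra cannot supply p/q for your recordings, measure the change directly.

1. Suppress mains frequencies with notches, pass 3–150 Hz, reject bad channels and regress out the references.
2. Form corrected and uncorrected versions, then epoch each.
3. Average the same 300 trials and reconstruct sources, matching channels and inverse method.
4. Evaluate SNR = |peak mean − baseline mean| / baseline standard deviation, over a 3 ms peak and a −0.2 to −0.1 s baseline.
5. Record each participant's greatest sensor and source-region SNR and their sites. Assess sites across the group, because they vary individually even after correction.

Accept the halved response when SNR generally increases and peaks at anatomically credible sites. Present both versions when results conflict, and otherwise use the uncorrected one.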